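An anatomist would naturally assume that counting every cell on a flattened retina gives its true cell density. Yet dissection removes some of the edge, where cells are sparse, so density reads high and the total reads low. When preparation takes away an atypical part, even flawless counting misdescribes the original.

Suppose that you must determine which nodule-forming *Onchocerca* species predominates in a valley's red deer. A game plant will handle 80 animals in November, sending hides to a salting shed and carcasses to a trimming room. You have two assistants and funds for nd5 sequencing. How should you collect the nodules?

Match the parts before choosing where to work.

| Retina | Deer |
|---|---|
| Dissection | Skinning |
| Mounted tissue | Hide |
| Lost edge, with a different density | Carcass fascia, with a different species mix |
| Total too low | Too few nodules |
| Density too high | Share of *O. jakutensis* too high |

The remedies differ. Retinas can be compared within a region that all mounts retain, but restricting every deer to its hide would preserve the error.

The fact to learn is that *O. jakutensis* nodules leave with the hide, while *O. flexuosa* nodules usually stay in the back-muscle fascia. Establishing predominance takes both surfaces.

- Work at skinning, choosing animals regardless of visible nodules.
- Search each inner hide, especially the lower back and thighs.
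- Search its untrimmed carcass from shoulder blades to sacrum, and the thighs.
- Identify worms by morphology and sequence, and tabulate species against surface.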